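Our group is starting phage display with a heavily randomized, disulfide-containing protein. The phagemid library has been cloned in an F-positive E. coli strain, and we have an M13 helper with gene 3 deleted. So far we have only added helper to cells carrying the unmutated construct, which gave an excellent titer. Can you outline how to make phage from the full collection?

A randomized library can yield orders of magnitude less phage than its parent under identical superinfection conditions. One unproven explanation is that F pili let harmful phagemids spread between producers. Begin by superinfecting a small culture of the actual library beside the parent, and keep that procedure if yields are good.

If the library falls far short, isolate its plasmids without helper and electroporate them into an F-negative strain previously transformed with helper DNA. Collect three transformants per clone and grow overnight at 32°C, selecting for both plasmids. Reserve F-positive cells for cloning, titering and recovering selected phage.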